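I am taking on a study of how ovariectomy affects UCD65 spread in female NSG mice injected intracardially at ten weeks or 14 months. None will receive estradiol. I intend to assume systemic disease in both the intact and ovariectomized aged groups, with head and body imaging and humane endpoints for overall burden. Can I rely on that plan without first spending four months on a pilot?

Yes, I can. This is the line, strain, route, and age range in which growth without added estradiol is established, and planning for systemic disease is the right default without a pilot. The mistake would be expecting little disease because estradiol drives UCD65 in young mice.

Almost all my aged animals should develop extracranial tumors, and roughly four fifths should have brain lesions, with similar progression after ovariectomy. I will allow for about a third dying of age-related causes, monitor both aged groups equally closely, and start the main study.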